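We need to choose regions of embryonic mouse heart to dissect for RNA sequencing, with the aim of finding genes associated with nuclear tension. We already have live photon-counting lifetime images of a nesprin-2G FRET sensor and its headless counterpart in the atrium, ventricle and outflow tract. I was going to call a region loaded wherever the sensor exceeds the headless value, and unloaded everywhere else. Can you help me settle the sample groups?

Your groups depend on the headless value marking zero force, so test that before dissecting. Such controls generally have the shorter lifetime. Some nuclear envelope controls in mouse embryos have the longer one, however, and your rule could then call loaded tissue unloaded. Evidence for this is sparse and may not extend to heart.

1. Remove autofluorescence, which could itself reorder the regions. Fit each field to A·exp(−t/τauto) + B·exp(−t/τsignal), convolved with the instrument response. Fix the response and the fast τauto, refit each nucleus, and retain τsignal alone.
2. Compare the means of both constructs with a donor-only reference. It should read longest, but defines only zero FRET.
3. Confirm that the headless protein reaches the envelope and reads consistently in all three regions. Any pattern it shares with the sensor suggests an artefact.
4. Require a shorter sensor lifetime under Rho-kinase inhibition than under vehicle, and examine its mean and variance under stretch.

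If the sensor responds and the control is regionally stable, rank regions by the sensor's own lifetime across embryos. Sequence the extremes, labelled as higher and lower relative tension.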